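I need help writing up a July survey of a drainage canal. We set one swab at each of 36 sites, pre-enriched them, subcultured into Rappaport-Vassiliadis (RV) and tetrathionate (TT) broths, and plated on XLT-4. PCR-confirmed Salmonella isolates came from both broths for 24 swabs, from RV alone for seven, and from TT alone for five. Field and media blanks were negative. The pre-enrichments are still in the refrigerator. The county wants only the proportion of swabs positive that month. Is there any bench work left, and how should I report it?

Your three counts, 24, seven and five, add up to 36, so every swab has already given a confirmed isolate. You can report the broth results as they stand.

Extra work is needed when a surface water sample is negative in both RV and TT. Its pre-enrichment may still hold culturable Salmonella, and it should be streaked directly onto XLT-4 before the sample is scored. That plate can only change a negative into a positive. You have no negatives, so it could not alter your answer.

Finish in the ordinary way.

1. Match each confirmed isolate to its swab, and check that no site has been entered twice.
2. Document the negative field and media blanks. Readers who see that every sample was positive will want evidence against cross-contamination.
3. Score a swab positive if either broth yielded a confirmed isolate. The twelve swabs detected through just one broth count fully.
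4. Divide positive swabs by swabs tested, which gives 36/36, or 100%.
5. Attach an exact two-sided 95% confidence interval. When all n samples are positive, the lower limit is 0.025^(1/n), so your interval runs from about 90% to 100%. Explain that this assumes independent samples and may be too narrow for sites along one canal.
6. State the media, incubation times and temperatures, and list recovery by broth, which is 31 swabs for RV and 29 for TT.
7. Archive the isolates you want, then autoclave the stored pre-enrichments under your BSL-2 waste procedure.

Confine the conclusion to these sites in July. Your results establish that culturable Salmonella was present on every swab, but they do not measure its concentration or show how well the broths would recover it in another season.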